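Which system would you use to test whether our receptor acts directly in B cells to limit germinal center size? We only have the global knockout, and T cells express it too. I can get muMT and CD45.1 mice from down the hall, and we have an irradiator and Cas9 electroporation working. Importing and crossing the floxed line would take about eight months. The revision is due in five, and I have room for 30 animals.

I'd make muMT mixed bone marrow chimeras, which should give you an answer in about three months. Reconstitute with 80% muMT plus 20% knockout marrow, using wild-type littermate marrow in place of knockout for controls. All donor B cells then lack the receptor, while most T cells have it.

Use muMT recipients if possible, so no host B cells survive. Typical conditions for B6 mice are two doses of 5 to 5.5 Gy three hours apart, followed by 3 to 5 million cells. Check reconstitution at eight weeks, immunize as in your paper, and measure germinal center B cell numbers and area at your established time point.

I'd use seven mice per group and reserve six as donors. Give the remaining ten 50:50 mixes of CD45.1 marrow with knockout or control marrow, five each. Knockout enrichment in germinal center relative to follicular B cells shows a cell-intrinsic competitive advantage, answering the objection that roughly 20% of T cells in the muMT chimeras are also knockout. Enrichment can also reflect wild-type cells losing out, so compare each population's absolute numbers with its counterpart in the control mixes, and rest the size claim on the muMT chimeras. Start both sets together, since you won't have time to repeat them.

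Cas9 editing and transfer is quicker, but best if you already have BCR transgenic cells, and culture can alter their behavior. The floxed line would only be useful for a follow-up paper.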